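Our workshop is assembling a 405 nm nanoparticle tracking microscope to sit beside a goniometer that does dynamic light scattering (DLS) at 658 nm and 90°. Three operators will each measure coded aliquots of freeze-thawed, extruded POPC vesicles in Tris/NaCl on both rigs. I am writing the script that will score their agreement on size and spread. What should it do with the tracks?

The usual approach reweights tracking results by thin-shell scattering intensity, but for these vesicles that scarcely improves the means' agreement and leaves the spread narrower than DLS indicates. Keeping number weighting roughly halves the average width mismatch.

Have the script reject short tracks and run iterative maximum likelihood from a flat distribution, until chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. For every operator, score the unconverted mean against the DLS cumulant diameter, and the unconverted variance/mean² against the polydispersity index.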